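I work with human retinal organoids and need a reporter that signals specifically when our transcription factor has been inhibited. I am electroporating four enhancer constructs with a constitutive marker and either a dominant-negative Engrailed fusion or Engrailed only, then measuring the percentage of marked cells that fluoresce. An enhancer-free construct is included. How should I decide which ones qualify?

Make them outperform an unrelated enhancer. Such fusions can raise irrelevant reporters about two- to fourfold, which a nearly silent enhancer-free construct can miss. Evidence is limited to chick retina, so measure this in your organoids.

Choose a detectably active enhancer from a retinal cell type your factor does not control, and run it in the same backbone under both effectors. Calculate each reporter's fusion-to-Engrailed ratio of mean percentages, then divide each candidate's ratio by the reference's. Accept significant increases only when that quotient clearly exceeds 1 in two independent experiments.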